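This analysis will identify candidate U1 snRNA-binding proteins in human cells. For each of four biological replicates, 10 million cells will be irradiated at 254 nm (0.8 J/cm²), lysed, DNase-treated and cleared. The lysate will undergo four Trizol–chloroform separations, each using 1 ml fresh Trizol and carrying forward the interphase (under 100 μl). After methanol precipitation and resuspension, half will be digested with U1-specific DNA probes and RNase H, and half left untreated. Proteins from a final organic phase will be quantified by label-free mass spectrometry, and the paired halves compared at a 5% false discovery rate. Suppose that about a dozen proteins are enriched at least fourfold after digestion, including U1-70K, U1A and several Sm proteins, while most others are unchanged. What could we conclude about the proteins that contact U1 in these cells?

If this list turned out to be wrong, the step I would look back to is the digestion. Your untreated half shows what reaches the organic phase anyway, but it cannot tell you which RNA a released protein came from. Probes pairing with other transcripts, or a contaminating nuclease, could give perfectly reproducible false partners. To dominate the result, though, that activity would have to release the abundant proteins crosslinked to mRNA and rRNA, and you would expect a long list of hnRNPs and ribosomal proteins. You have about a dozen hits, with most proteins unchanged. Sm proteins alone could come from other snRNAs, but their appearance alongside U1-70K and U1A makes U1 the natural source. An isolated off-target hit remains possible, while widespread release is unlikely.

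The other possibility is that proteins travel with the intact snRNP without touching its RNA. That would require their associations to survive four rounds of phenol and guanidinium, or substantial protein–protein crosslinking, which is inefficient at 254 nm. Neither is likely to account for much here. The same denaturation separates U1 from its base-paired pre-mRNAs, so proteins crosslinked to those transcripts should stay at the interphase.

You can reasonably conclude that the experiment has recovered a small, specific set of proteins that directly contact U1 in these cells. U1-70K, U1A and the Sm proteins support the method, and the remaining hits are credible candidates, worth confirming by CLIP or an independent probe set. The list need not be complete, because poorly crosslinking or transient partners can be missed, so the absence of U1C or an individual Sm subunit would not argue against its presence in the particle. Fold enrichment also reflects crosslinking efficiency and background, so it should not be read as affinity or stoichiometry.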